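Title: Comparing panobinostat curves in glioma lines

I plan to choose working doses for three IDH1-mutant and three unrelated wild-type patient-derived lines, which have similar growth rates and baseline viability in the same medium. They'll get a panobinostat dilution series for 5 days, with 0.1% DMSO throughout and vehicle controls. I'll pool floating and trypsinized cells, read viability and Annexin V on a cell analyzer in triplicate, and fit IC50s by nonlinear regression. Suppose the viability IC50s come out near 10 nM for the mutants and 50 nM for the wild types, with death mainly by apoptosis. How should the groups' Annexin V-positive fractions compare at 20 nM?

A dose of 20 nM is twice the mutant IC50 and 0.4 times the wild-type IC50, so it falls on opposite sides of the two midpoints. For curves running from full viability to near zero with a Hill slope of 1, viability would be roughly 33% of vehicle in the mutants and 71% in the wild types. With a slope of 2, it would be roughly 20% and 86%.

Because death is mainly apoptotic and you collect floating as well as attached cells, Annexin V positivity should broadly mirror that loss. Count both early apoptotic and late, dye-permeable cells, since many will have reached the later stage by day five.

Might the mutants simply be easier to kill with anything? Similar growth and baseline viability give no sign that they are ailing, though they don't exclude a lower apoptotic threshold. That would matter for a claim that the sensitivity is specific to HDAC inhibition. It doesn't affect choosing doses from curves measured with this drug in these lines, because whatever makes them sensitive is already reflected in the IC50s.

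At 20 nM, the mutant lines should have a clearly higher Annexin V-positive fraction, roughly 65–80% against 15–30% in the wild types. The exact figures will depend on slope, background death and how many dead cells have disintegrated, but 20 nM is a sensible working dose for separating the groups.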